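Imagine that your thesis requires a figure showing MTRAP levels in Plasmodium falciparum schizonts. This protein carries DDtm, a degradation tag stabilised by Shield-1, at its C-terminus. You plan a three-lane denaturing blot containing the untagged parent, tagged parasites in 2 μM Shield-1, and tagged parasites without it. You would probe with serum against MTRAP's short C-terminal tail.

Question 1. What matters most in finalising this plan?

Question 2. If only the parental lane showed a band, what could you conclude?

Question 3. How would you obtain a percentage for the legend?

Answer 1. Change the probe to an antibody against MTRAP's middle region or thrombospondin repeats. Both reveal the full-length fusion on denaturing P. falciparum blots, whereas the tail serum detects native MTRAP and misses the DDtm fusion. Identify the fusion as a band near the native apparent mass plus the tag mass that the parent lacks.

Answer 2. You could conclude only that the serum works on native MTRAP. That pattern appears even when the tagged parasites contain the fusion, so it demonstrates neither degradation nor failed expression. The empty Shield-1 lane is the clue, because the protein should be preserved there.

Answer 3. Use the replacement antibody to measure the fusion in the two tagged cultures, matched for stage. Keep signals within the linear range and correct them for loading. The percentage lost is 100 × [1 − (signal without Shield-1 / signal with Shield-1)]. Dilute the stabilised lysate to learn how little you can detect. Write "depleted" in the legend only if a visible fusion band weakens on withdrawal.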